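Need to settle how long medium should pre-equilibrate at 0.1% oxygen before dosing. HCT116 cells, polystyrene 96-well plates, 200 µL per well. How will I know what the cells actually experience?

Allow 24 hours, with the medium 2 to 3 mm deep in a dish or vented flask inside the humidified chamber. A full bottle can take days. Only a measurement at the well bottom tells you what the cells experience, because 200 µL is about 6 mm deep and respiration can pull the monolayer towards anoxia.

1. Put tips, reservoirs and dilution plates inside at least 24 hours ahead, since plastics release oxygen for hours.
2. Let the cells attach overnight, transfer them, exchange into equilibrated medium and allow about four hours before dosing inside the chamber.
3. Check that timing in a pilot plate with optical sensor spots rated for trace oxygen, calibrated at 37 °C with a sulfite zero. Compare seeded and cell-free wells, and dose once readings plateau.
4. If oxygen falls too slowly, check for leaks, then try 100 µL or glass vessels. If seeded wells run too low, seed fewer cells or use gas-permeable bottoms.

Without sensors, use pimonidazole or EF5 staining against air and anoxic controls. This confirms hypoxia but won't establish 0.1%, and HIF-1α responds at much higher oxygen levels.

Keep density and volume fixed between runs, fill the edge wells with equilibrated PBS, and maintain 5% carbon dioxide for bicarbonate medium.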